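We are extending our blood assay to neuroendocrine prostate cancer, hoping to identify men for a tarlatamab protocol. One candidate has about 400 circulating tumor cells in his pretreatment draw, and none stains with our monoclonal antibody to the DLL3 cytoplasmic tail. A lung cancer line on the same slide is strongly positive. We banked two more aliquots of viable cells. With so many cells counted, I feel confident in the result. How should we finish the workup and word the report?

An antibody stain reports only on the epitope it recognizes. Yours recognizes the tail, whereas tarlatamab binds outside the cell. Altered splicing can apparently erase the tail signal in a tumor that still responds to the drug. Your cell line cannot reveal this man's splicing, and 400 cells could all share the same variant.

1. Issue an interim report: "DLL3 cytoplasmic epitope not detected. Tarlatamab binding is undetermined pending extracellular staining. Low expression and a splice variant retaining the binding site both remain possible."
2. Obtain an extracellular antibody, preferably one matching the drug's epitope, and validate it under your preparation conditions. Use it on one banked aliquot without permeabilization. This is the most important step.
3. Enrich by removing blood cells, and count DLL3-positive cells without leukocyte markers even when epithelial staining is absent. Set background with healthy donor blood.
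4. Divide positive tumor cells by all tumor cells. The provisional 25% cutoff from small cell lung cancer needs revalidation for your antibody and disease.
5. Extract RNA from the other aliquot. Amplify and sequence the tail-encoding region beside your positive line, because total DLL3 counts cannot distinguish isoforms.
6. Read the results together. Extracellular signal plus altered tail splicing supports a false negative. Two negative stains plus little transcript support low expression in the sampled cells. Describe any other pattern as unresolved.

The evidence for the splicing explanation is thin, its frequency is unknown, and this workup has not been clinically validated. A low score is still unfavorable on average in lung cancer, so your first reading may hold. Even then, faint expression and unsampled metastases remain possible. Please do not turn him away on the tail stain alone.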